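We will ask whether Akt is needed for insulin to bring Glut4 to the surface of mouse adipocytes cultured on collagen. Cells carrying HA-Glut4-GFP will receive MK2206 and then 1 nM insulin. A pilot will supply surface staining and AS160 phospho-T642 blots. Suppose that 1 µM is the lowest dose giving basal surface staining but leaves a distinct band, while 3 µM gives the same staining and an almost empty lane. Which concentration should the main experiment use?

Such data arise because MK2206 can fully block translocation in cultured mouse adipocytes at 1 nM insulin while only partly lowering T642 phosphorylation. Why the phosphorylation lingers is unknown, but its presence does not establish that Glut4 is still responding. Choosing the cleaner lane would triple the dose without improving the block, and would exceed the range in which our specificity control is known to resist the drug.

Because this separation is not seen in every lab, we will first verify it quantitatively in our cultures. Translocation will be the background-corrected surface HA/GFP ratio from at least 50 cells per condition. Phosphorylation will be phospho-T642 over total AS160, measured within the linear range. For each, we will calculate:

Fraction remaining = (insulin with drug − basal) / (insulin with vehicle − basal).

The translocation fraction will determine the dose. Before attributing the block to Akt, we will require that inhibitor-resistant Akt2-W80A restores translocation at that dose and does not alter it without drug. If the pilot looks as supposed, we will proceed with 1 µM.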